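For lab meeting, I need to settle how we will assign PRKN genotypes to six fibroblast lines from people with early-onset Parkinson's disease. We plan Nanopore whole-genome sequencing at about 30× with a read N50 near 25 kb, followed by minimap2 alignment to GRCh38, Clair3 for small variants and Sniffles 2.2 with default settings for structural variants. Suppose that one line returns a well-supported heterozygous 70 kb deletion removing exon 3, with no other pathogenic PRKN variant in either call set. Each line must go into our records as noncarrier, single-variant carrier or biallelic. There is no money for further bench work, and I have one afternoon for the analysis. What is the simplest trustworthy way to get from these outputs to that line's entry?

My first instinct is to write single-variant carrier, but that depends on the other allele being normal, and so far I only know that nothing was called on it.

Could coverage have hidden a second variant? At roughly 15 reads per haplotype (30 divided by 2), a missed coding change or unsampled breakpoint is unlikely unless there is a local gap. Could the deletion be a culture artifact? PRKN lies in a fragile site, but a well-supported heterozygous call argues against a minor subclone. Are the reads too short? They needn't span a rearrangement, only cross its junctions.

The caller's filtering is harder to dismiss. By default, Sniffles checks deletions and duplications longer than about 50 kb for the expected change in depth. If the other allele carried an overlapping duplication, the shared stretch would have zero copies from one chromosome and two from the other, and would look normal. A partial overlap could let the deletion pass while the duplication was discarded despite good junction reads. I don't know that this has happened, but exon rearrangements are common in PRKN, and early onset with one hit raises the odds of a second. A large inversion with one distant breakpoint could also be overlooked, and depth would not reveal it.

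Both would leave evidence in the alignments I already have, so I would spend the afternoon there. I would rerun Sniffles on chromosome 6 with --no-qc, then inspect PRKN and its flanks in IGV, checking candidates against split reads and depth, including whether depth stays halved across the whole deletion.

If nothing else appears, I would enter single-variant carrier, which I think is the likelier result, though only moderately so and without excluding cryptic intronic variants. I would enter biallelic only for a second disruptive variant shown to be in trans, by phasing or because both events cannot fit on one chromosome. Otherwise, the entry stays single-variant carrier, with any unphased finding noted.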